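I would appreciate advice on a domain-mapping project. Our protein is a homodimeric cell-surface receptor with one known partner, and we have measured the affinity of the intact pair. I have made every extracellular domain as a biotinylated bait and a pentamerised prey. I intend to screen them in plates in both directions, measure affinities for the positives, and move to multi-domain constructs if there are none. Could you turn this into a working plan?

Make one change: measure every domain by surface plasmon resonance (SPR), regardless of its plate result. Selecting only positives can eliminate the true binding domain, since a piece of a homodimer may fail as both bait and prey while binding about as well as the intact protein on a sensor. Support for this is limited to a single receptor, but checking requires no further cloning.

Begin with roughly 150 response units of tag-only reference on streptavidin. For each domain and the intact ectodomain, multiply that level by its mass relative to the reference. Pass over monomeric partner straight from gel filtration, covering 0.1 to 10 times your known KD at about 20 µl/min. Obtain affinities from reference-corrected plateaus with R = Rmax × C / (KD + C), where C is the injected concentration. Include duplicates and independent batches.

Accept specific, saturable binding of near-intact affinity even where the wells were blank. Give negatives another run at higher density with a matched reference. Only if all still fail should you examine folding and oligomeric state, then build adjacent pairs or forced dimers.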